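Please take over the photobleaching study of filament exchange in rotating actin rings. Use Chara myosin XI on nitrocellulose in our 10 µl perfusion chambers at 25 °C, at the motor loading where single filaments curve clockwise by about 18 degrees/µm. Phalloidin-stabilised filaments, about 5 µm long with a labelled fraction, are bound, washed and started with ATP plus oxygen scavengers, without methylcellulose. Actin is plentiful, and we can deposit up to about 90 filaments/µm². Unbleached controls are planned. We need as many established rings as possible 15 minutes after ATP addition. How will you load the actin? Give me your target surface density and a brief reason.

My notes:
A curvature of 18 degrees/µm means a radius near 3.2 µm and a circumference of 20 µm, so each filament covers a quarter of its own orbit. A ring needs many filaments to share that track. Sparse loading would give lone circlers that resemble rings in a time projection but offer no bundle to bleach. I will count only closed bands that persist in individual frames.

Without methylcellulose, gliding filaments often cross without aligning, and those that detach are easily lost. Mere overlap, which begins well below one filament/µm², will therefore not be enough. I probably need at least several per square micrometre for frequent alignment, which makes using all the available actin tempting.

Yet 90 filaments/µm² means 450 µm of filament on each square micrometre. At roughly 8 nm wide, that is more than three complete layers, with one layer reached near 25. In such a crowd, a filament trying to turn is continually realigned by its neighbours. The risk is broad streams or a shared rotating pattern, with separate rings emerging only later as actin is shed. A field without rings at fifteen minutes could then mean too much actin, and I might misread it as too little. Overlying filaments would also carry fluorescence through a bleached patch and imitate exchange.

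Motor speed is unlikely to be limiting, since this fast myosin should complete an orbit in seconds and allow many encounters before imaging. Phalloidin keeps the washed filaments from depolymerising, so I need no surplus to cover that loss either.

I will target about 15 filaments/µm², perfused gently and measured after washing from the labelled fraction. That should give frequent encounters while leaving room for curved tracks to close. I am fairly sure an intermediate loading beats the maximum at this deadline, but the best value could be a few times higher or lower, so on the first day I will also count rings in one chamber each at 5 and 45.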